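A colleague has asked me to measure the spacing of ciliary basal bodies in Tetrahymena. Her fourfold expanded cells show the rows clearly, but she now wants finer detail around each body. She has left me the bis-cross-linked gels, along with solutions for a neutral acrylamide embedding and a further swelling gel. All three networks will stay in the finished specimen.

Casting straight away could stitch these networks together through half-reacted bis, whose free vinyl groups survive any rinse. That could skew her spacings. Before both castings, I will consume those groups with 0.2% APS and 0.2% TEMED in water alone, agitating for 2.5 hours at 37 °C. Two half-hour water washes, at 37 °C and then room temperature, will remove the initiator. I do not know how much these cells will benefit, so I will compare expansion and distortion against an untreated piece.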